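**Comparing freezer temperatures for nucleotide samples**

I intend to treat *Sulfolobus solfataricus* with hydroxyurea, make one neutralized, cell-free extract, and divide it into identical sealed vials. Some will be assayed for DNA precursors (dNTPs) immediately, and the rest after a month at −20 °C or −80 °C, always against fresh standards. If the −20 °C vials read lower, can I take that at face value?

**Best answer**

You can. The difficulty comes when comparing treated cultures with untreated ones. In this organism, hydroxyurea cuts viability and raw nucleotide yields while lifting three dNTPs relative to RNA precursors (NTPs). Findings vary by lab, so that comparison calls for checking your own NTPs per intact cell.

Your vials all share one extract, so whatever happened to the cells affects them equally. Calculate recovery for each dNTP as 100 × stored concentration/starting concentration, and choose the freezer that preserves more.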